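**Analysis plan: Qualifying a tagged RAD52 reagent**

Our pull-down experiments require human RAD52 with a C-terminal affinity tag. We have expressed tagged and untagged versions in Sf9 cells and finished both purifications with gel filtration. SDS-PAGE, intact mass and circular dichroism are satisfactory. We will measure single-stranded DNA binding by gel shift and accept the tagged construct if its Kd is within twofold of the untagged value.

**Rationale.** Acceptance will rest on matched ring forms. RAD52 can contain open and closed rings that our existing checks cannot distinguish. Closed rings can have about one tenth the ssDNA affinity and lack RPA stimulation, so unequal mixtures could exceed our margin or conceal a real defect. C-terminal deletions can favor closure, and our tag's effect is unknown. Findings differ among laboratories, and we may find only closed rings.

**Composition.** We will profile each preparation on Resource S with a 0.2–0.6 M NaCl gradient in 25 mM HEPES pH 7.0 plus reductant. Open rings should emerge first, but the tag may shift elution, so electron microscopy class averages will decide identity. For mixtures, we will report the open fraction from the areas of two fitted Gaussians.

**Primary comparison.** We will pause the gradient at the first peak for five column volumes, resume, and gel-filter each pool separately. Titrations will compare open pools at equal ring concentrations, assuming ten subunits each. If only closed pools can be matched, we will assume eleven.

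**Decision.** The twofold criterion applies to matched pools. Any change in open fraction will be reported separately.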